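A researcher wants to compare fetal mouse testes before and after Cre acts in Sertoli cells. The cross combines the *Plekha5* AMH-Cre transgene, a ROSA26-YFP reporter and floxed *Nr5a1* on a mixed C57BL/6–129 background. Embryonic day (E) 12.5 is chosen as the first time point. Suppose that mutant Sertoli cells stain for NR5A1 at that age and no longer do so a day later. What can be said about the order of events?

**1. Does the staining show that Cre is inactive at E12.5?**

No. In this cross, the reporter is on in essentially all Sertoli cells by then, ahead of expectation, although NR5A1 does not vanish until E13.5. Existing RNA and protein may outlast excision, or the reporter may recombine before the target does.

**2. How should the first time point be tested?**

Labs get different results, so test the colony in use. Immunostain for YFP at E12.5 and E14.5 in testes with Cre, reporter and wild-type target alleles, then compare the proportions of labeled Sertoli cells. Even a partly labeled E12.5 testis has experienced Cre. Follow protein loss separately, co-staining NR5A1 and YFP at E12.5 and E13.5 beside Cre-positive, wild-type controls.

**3. If E12.5 is fully labeled, is that the onset?**

It shows only that recombination happened by then. Dating onset takes an earlier negative stage. E11.5 is worth trying and adjusting from, though it may be labeled too. Report "active by E12.5," and reserve "before Cre" for a stage shown to be unlabeled.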